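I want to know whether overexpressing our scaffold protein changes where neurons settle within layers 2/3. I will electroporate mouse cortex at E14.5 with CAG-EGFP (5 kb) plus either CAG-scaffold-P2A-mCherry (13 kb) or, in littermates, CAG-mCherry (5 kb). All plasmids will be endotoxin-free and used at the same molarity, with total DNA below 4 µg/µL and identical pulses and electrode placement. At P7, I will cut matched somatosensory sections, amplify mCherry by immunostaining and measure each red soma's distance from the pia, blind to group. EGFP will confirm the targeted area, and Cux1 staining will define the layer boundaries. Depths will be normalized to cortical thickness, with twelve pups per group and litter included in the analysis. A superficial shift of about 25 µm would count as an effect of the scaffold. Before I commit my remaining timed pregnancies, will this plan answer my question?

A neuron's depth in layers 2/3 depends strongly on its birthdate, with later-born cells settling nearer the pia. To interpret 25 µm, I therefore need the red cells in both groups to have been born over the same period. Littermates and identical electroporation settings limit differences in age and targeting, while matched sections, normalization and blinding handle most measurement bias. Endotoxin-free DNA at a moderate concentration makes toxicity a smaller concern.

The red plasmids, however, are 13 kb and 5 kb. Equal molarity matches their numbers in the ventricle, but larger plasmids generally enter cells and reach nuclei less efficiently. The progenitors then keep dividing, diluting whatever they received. So I cannot assume that the two red plasmids mark the same birthdates. Which way would the difference run? The answer rests on limited experimental evidence, and reasoning from dilution gets it backward. At this age, a large plasmid tends to label later-born neurons near the pia, whereas a small one also labels earlier-born cells beneath them. Mobility through the tissue during the pulses is the suspected reason. The size of the bias is only roughly known, but it can be as large as the 25 µm I am looking for.

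A superficial shift in my scaffold group could therefore reflect nothing more than plasmid length. Immunostaining cannot reveal deeper cells that never received the construct, and Cux1 will not separate cohorts that both lie in layers 2/3. EGFP confirms the targeted area without making the red populations equivalent.

Before committing the pregnancies, I will replace the 5 kb mCherry control with a roughly 13 kb version containing an inert coding sequence, and check on an uncut gel that it is as supercoiled as the scaffold plasmid. With delivery matched in that way, the rest of the design can stand.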